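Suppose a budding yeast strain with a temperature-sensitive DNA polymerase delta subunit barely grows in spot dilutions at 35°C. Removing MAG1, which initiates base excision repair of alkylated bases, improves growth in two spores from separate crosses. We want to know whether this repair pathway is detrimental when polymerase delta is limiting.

The question presumes that the double mutant still lacks polymerase. If heat depletes the protein, however, anything that replenishes it can improve growth.

Now consider each spore's history. Faulty replication can supply mutations, and slow growth enriches the helpful ones, even at permissive temperature. Separate crosses repeat these conditions. Two healthy isolates are thus compatible with either pathway relief or recovered protein, and growth cannot distinguish them.

Abundance must therefore be measured first. Shift permissively grown wild type, single mutant and both scored isolates to 35°C until the single mutant's subunit is depleted. Immunoblot, divide each signal by its loading control, and compare the doubles with the single mutant.

Restored protein defeats the premise, so withhold the pathway claim. Either the deletion or a suppressor could be responsible, which calls for a backcross, MAG1 add-back and sequencing of the allele.

Low protein still allows restored activity or bypass. A pathway role therefore also requires that another dedicated deletion agrees, and that rescue follows mag1Δ in fresh tetrads and disappears on add-back.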